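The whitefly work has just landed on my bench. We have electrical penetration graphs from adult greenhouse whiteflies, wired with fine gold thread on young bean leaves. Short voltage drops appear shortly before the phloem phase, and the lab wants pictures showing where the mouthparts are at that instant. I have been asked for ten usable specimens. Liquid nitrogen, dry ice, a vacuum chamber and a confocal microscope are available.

Above all, I need the stylets to stay put. Aiming nitrogen at the whitefly should freeze it fastest, but is likely to knock it loose and unplug them. I will pour on the opposite face, with the insect sheltered below.

1. I will strap the attached leaf to a rotatable holder with an access hole, anchoring the wire to a contact on the holder so that everything turns together.
2. Once the whitefly grips the upturned underside, I will gently invert the leaf, leaving room to pour. If it is already feeding, I will confirm that the signal continues.
3. If our chamber is suitable, I will hold the nitrogen under vacuum for several minutes until it freezes, then use it within about 15 seconds of release. This should reduce insulating boiling. Ordinary nitrogen may suffice, so I will try that too.
4. At the voltage drop, I will pour onto the upper surface while recording, then immediately bury the leaf in powdered dry ice.
5. I will sever it into 95% ethanol at −78.5 °C for at least two days, move it to −20 °C for at least one, and let it warm slowly in a foam box.
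6. I will search the underside in ethanol with a stereomicroscope and transmitted light, even if the body has broken off.
7. I will dissect from the upper surface to the phloem, removing the xylem, and only then cut out about 50 mm² for staining and imaging.
8. I will verify that the waveform lasted until freezing and that the tips are visible, calling unidentifiable cells uncertain.

With aphids, only one freeze in two or three retains stylets, so ten specimens need at least 20 to 30 attempts, plus dissection spares. The advantage is unmeasured and comes from small aphids on thin melon leaves. I will compare both pouring directions for retention and tissue preservation before fixing my schedule.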